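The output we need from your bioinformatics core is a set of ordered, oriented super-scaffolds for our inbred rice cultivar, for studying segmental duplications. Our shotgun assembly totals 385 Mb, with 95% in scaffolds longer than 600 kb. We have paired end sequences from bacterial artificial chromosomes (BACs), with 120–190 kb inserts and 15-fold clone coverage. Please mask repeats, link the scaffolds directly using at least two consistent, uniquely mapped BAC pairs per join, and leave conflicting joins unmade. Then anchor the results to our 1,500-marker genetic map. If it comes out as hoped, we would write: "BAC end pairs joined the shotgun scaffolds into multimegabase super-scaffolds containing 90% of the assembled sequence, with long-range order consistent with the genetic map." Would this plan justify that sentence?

Linking scaffolds directly with BAC ends works when the scaffolds are long relative to the inserts, the gaps are short enough to span, and enough ends map uniquely. Here, 95% of the sequence lies in scaffolds over three times the longest insert, so a clone cannot leap over one and confuse the order. Small scaffolds may be skipped or create conflicts, but they hold only 5% of the sequence. The 385 Mb total is also close to the size of the rice genome, suggesting that most gaps are modest.

Repeat masking will cost links. If 50–70% of ends map uniquely, 15-fold coverage leaves roughly four to seven usable pairs across a short gap, so about nine in ten such gaps, or more, should meet the two-pair rule. Centromeres and long repeats will do worse. However, there are at most about 610 large scaffolds, and making even 80% of their joins would give chains averaging around 3 Mb.

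Segmental duplications could mislead the linking, because collapsed copies can look unique. A collapsed copy at a scaffold end should attract links to competing neighbours, though, and those joins will be left unmade. The genetic map then provides an independent check, since it plays no part in the joining. At about four markers per megabase, a 3 Mb super-scaffold carries around a dozen, enough to expose joins between chromosomes or distant regions. Resolution will be poorer where recombination is suppressed, and the map cannot verify the internal structure of duplications, but the sentence claims only contiguity and long-range consistency.

The 90% figure remains to be measured, but it is attainable from the large scaffolds alone. The plan should go ahead as written, and the hoped-for results would justify the sentence.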